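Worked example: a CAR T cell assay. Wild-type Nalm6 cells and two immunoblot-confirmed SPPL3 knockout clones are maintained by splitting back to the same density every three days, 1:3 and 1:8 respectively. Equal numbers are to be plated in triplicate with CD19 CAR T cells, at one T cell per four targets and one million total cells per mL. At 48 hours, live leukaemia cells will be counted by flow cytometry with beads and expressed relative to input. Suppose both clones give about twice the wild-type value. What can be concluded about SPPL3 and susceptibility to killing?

Your readout is the balance of growth and killing over 48 hours, so it is worth checking how the lines behave without T cells. Your splitting schedule already tells you. Returning to the same density every three days means wild type expands about threefold and the knockouts about eightfold, giving doubling times of roughly 45 and 24 hours.

Over 48 hours, that predicts about 2.1-fold expansion for wild type and fourfold for the knockouts. If the T cells removed exactly the same fraction of each, the knockouts would finish at about 1.9 times the wild-type value, which is essentially your whole result. Dividing by input does not correct this, and at one T cell per four targets, plenty of cells are likely to survive and divide.

Crowding might reduce the growth advantage, since you start with 800,000 targets per mL. However, it would have to remove most of that advantage for the twofold difference to represent resistance, and you cannot assume that while killing is also thinning the culture. Having two confirmed clones makes a clonal accident less likely, but both grow faster, so their agreement does not separate the explanations.

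You therefore cannot conclude that losing SPPL3 reduces susceptibility to killing. The likeliest reading is faster growth with similar fractional killing, although a real effect is not excluded. Plate each line in parallel with untransduced T cells from the same donor, and alone, at a density that permits continued growth. Divide each CAR T count by that line's own 48-hour control count, ideally across several effector ratios. A four- to six-hour death assay would further limit the contribution of division. Only a survival advantage that remains after this correction would support resistance.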